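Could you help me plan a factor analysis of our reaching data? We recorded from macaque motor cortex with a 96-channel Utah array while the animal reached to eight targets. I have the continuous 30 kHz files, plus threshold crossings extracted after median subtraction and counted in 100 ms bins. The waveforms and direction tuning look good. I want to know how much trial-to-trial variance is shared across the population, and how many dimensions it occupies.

Re-extract the crossings from voltages whitened across channels before fitting anything. Background that survives median subtraction can trip several electrodes together despite normal waveforms, and factor analysis will count that as shared neural variance.

High-pass at 300 Hz, drop dead channels and subtract the median to get X. Decompose its channel covariance as C = EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize tiny eigenvalues. Mark events beyond 3σ in WX, then recompute C and W from X without them, so that you model only background. Apply the new W to all of X. Detect negative crossings starting at 6σ of the whitened background, reject deflections beyond 20σ, and keep the lower of minima within 0.2 ms.

Support for this procedure is only qualitative, so check it on your array. Coincidences within ±0.5 ms should approach chance, about 2% against a channel firing 20 spikes/s, while most rates and waveforms hold.

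Then subtract each target's mean response and choose the number of factors by cross-validation. Fit both extractions, matching rates if they fell. Slow drift can still contribute a factor.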